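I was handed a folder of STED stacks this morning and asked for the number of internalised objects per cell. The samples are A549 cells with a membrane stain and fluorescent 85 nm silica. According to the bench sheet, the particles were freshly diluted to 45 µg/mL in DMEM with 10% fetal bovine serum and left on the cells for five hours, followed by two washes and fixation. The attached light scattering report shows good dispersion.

Could the particles have clumped on the cells despite that report? That happens with serum-free exposure, when silica can form micrometre-sized masses on membranes that saturate the detector and resist segmentation. These cells received their particles in 10% serum at an ordinary dose, so that cause is absent and I can use the stacks as supplied.

I will deconvolve, apply Otsu thresholds, split the signals by watershed, and keep the objects lying entirely within each filled membrane outline. Then I will send back the table of objects per cell.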